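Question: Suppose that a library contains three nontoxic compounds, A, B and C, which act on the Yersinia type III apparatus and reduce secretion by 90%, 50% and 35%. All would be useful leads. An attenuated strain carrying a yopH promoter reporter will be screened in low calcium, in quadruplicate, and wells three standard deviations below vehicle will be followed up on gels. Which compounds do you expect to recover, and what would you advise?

Model answer: The screen selects on an effect that lies several steps beyond the inhibited process. Such effects need not be proportional, because a remnant of activity may support nearly the whole output. Cells that lose most of the receptor US28, for example, can keep much of its signalling, probably because little receptor is needed to approach saturation.

Here the residual secretion may be enough to maintain transcription, making inhibition look smaller than it is. Where the response begins cannot be deduced. For yop feedback, it appears to be at roughly 70% inhibition, on slender evidence. I therefore expect A to be recovered, while B and C will probably resemble vehicle and never reach a gel.

Moving to two standard deviations would mainly admit noise, and qPCR would report the same unchanged transcription. To recover modest inhibitors, secretion must be measured across the whole library. I would use a YopM–β-lactamase strain, mix equal volumes of supernatant and 500 µg/ml nitrocefin, and read absorbance at 490 nm after 30 minutes. Allowing for cell density, inhibition is 1 − (compound − null)/(vehicle − null). Reproducible values from about 0.3 upward should advance even when the promoter reporter is unchanged.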